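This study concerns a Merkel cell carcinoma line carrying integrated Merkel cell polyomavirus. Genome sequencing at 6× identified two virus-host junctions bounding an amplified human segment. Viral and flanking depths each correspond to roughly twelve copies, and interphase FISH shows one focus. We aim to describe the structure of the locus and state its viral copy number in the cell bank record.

Copies will be apportioned among arrangements before any number is assigned to the locus. The existing data could conceal a virus-only tandem array, whose two host junctions may go unsequenced and whose FISH signal may be faint or merged. This happens with HPV, but we do not know how likely it is here.

The primary measurement will be a virus-probed Southern blot after digestion with an enzyme that cuts the integrated viral sequence once. Locus copies will be estimated as f × total copies, where f is the predicted junction bands' share of the signal and total copies equal ploidy × viral depth / baseline host depth. A unit-length band will indicate head-to-tail repeats, provided a noncutting digest shows no episomes.

We will cross-check this estimate by two-color fiber-FISH at the same passage, scoring about a hundred virus-positive fibers whether or not they carry flanking signal. Because fibers break, the highest repeat counts will define array size. Any virus-only array will be recorded separately, with its location marked as unknown.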